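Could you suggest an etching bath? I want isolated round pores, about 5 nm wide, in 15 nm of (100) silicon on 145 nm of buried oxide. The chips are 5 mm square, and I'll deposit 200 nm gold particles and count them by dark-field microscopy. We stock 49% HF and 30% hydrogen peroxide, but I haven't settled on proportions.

In choosing those proportions you are choosing how hard to push the reaction, and useful yield often peaks well short of the hardest push, as competing processes take over. People who break bacteria with ultrasound meet this: too much energy gives an extract that makes less protein, possibly because it frees interfering material.

Your equivalent of that energy is the peroxide. The bulk-silicon rule, that HF should exceed 0.7 of the combined moles of HF and peroxide, would allow far too much, and could cost you the batch. In films like yours, at around 0.15 M, large gold particles move across the surface and carve slits less than 10 nm wide and as much as several micrometres long. The oxide probably prevents downward progress while the oxidant sustains lateral attack.

For round pores you need roughly 20 mM peroxide with the HF still near 19 M. Make up water, your HF and your peroxide fresh at 160:320:1 by volume. Protect any backside oxide and etch for about 60 seconds. Use just 10–20 µL per chip and full HF precautions, since a small splash can be fatal. The particles should detach, leaving 4–5 nm pores. Run one chip first and scan SEM fields several micrometres across. If there are slits, repeat with half the peroxide and the same HF.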